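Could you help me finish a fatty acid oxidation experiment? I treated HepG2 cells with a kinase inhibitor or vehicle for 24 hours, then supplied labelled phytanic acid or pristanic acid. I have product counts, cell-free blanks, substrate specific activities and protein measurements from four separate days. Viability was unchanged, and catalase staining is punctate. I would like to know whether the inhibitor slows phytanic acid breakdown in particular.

Your vehicle comparison is the right one. Cell choice undermines this assay in the IHH line, immortalized with SV40 large T, where missing PEX7 keeps PTS2-targeted enzymes out of peroxisomes. There, α-oxidation and plasmalogens are low before any treatment, although catalase and β-oxidation look normal. You used HepG2, which imports PTS2 proteins and is suitable for α-oxidation, so analyse the data you have.

1. Subtract the matching blank from each product count, correcting for counting efficiency and the fraction sampled.
2. Divide by substrate specific activity to obtain pmol, then by incubation hours and mg protein.
3. Average replicate wells and calculate the inhibitor-to-vehicle ratio for each substrate on each day.
4. Compare the two substrates' log ratios, paired by day, and report the difference with its confidence interval.

A greater fall with phytanic acid supports a preferential effect on its breakdown. Similar falls suggest a shared step or a broader effect. HepG2 plasmalogens can be very low and need checking against control fibroblasts for ether lipid work, but your question does not require that.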